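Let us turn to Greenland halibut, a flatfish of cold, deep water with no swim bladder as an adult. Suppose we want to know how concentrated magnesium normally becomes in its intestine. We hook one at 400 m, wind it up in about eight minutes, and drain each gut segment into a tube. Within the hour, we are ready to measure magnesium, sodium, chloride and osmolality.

What happened during those eight minutes? Being towed upward probably drove seawater into the gut, and that requires no swim bladder. Seawater has less magnesium and more salt than intestinal fluid, so anterior magnesium falls while sodium, chloride and osmolality rise. You get a convincing imitation of progressive absorption.

For resting values, keep surviving fish in aerated seawater at their habitat temperature. Sample over several weeks until readings level off, always after four days without food or handling. Use deck samples as your capture-affected comparison, remembering that the tank also differs from home in pressure.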